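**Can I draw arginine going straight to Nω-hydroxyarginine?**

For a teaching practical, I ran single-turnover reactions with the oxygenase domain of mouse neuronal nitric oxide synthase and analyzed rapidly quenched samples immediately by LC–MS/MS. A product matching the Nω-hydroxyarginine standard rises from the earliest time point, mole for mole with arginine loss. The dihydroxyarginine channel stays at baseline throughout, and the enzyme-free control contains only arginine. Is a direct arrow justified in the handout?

**Best answer**

Traces like yours arise when an enzyme transfers one oxygen atom to its substrate and then stops for lack of further reducing equivalents. Each arginine consumed gives one hydroxyarginine, so the curves mirror each other. You can draw the direct arrow.

The origin of Nω-hydroxyarginine needs more thought when a reaction also makes Nδ,Nω-dihydroxyarginine. That compound can lose a hydroxyl without enzyme, leaving an isomer the enzyme may never have produced. In that situation, you would let the protein-free samples stand and measure them again. Your product appears from the start with no dihydroxy compound to supply it, so that exercise would add nothing. Direct Nω hydroxylation is also the established first step for nitric oxide synthase.

Have the students convert the signals to concentrations, plot substrate loss beside product formation, and compare the diagnostic fragments with those of the standard. Then write arginine → Nω-hydroxyarginine with a solid arrow, noting that further turnover gives citrulline and nitric oxide.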